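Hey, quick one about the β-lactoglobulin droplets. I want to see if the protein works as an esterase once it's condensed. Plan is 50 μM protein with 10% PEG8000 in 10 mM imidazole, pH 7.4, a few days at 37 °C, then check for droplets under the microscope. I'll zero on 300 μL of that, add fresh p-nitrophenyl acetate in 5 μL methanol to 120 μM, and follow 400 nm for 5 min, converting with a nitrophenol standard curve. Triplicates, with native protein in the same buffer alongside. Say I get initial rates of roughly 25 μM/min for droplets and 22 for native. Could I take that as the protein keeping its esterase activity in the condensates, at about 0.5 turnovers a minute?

If I picture a p-nitrophenyl acetate molecule landing in that sample, what does it meet first? Mostly imidazole, which outnumbers the protein 200 to one and is a good nucleophilic catalyst for this very ester. It starts attacking immediately, releasing the same yellow product that an esterase would. Zeroing beforehand removes the starting turbidity, but none of this reaction.

Is that enough to matter? At pH 7.4, about 7 mM imidazole is unprotonated. With a rough rate constant of 30 per molar per minute at room temperature, I get 0.2 per minute, or about 25 µM/min from 120 µM substrate. That is essentially the whole signal in both samples.

An ester that does reach the protein may simply acetylate a lysine, which releases colour without any turnover. And the gap of 3 µM/min could easily come from PEG or a small pH or temperature difference.

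So no, I wouldn't take this as retained activity or 0.5 turnovers a minute. I'd expect protein-free buffer to give nearly the same rate. I'd run imidazole blanks with and without PEG, then switch to phosphate, confirm that droplets still form, and look for blank-subtracted product exceeding the protein concentration. Comparing the suspension with its droplet-free supernatant would then show whether the condensates contribute.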